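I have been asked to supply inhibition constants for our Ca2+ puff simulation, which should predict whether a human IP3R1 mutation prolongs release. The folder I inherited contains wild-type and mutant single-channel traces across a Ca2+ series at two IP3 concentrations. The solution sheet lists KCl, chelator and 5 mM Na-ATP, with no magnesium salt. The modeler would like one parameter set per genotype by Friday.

The obvious move is to fit these traces and send the constants. But that much free ATP is saturating and can hide weakened inhibition at both IP3 levels, so my simulated mutant could look falsely normal. I need new Mg-free recordings of both genotypes at 100 µM ATP, near the 150 µM EC50, with 1 µM IP3. Inhibition will shift rightward, so I will include measured free Ca2+ of 30, 100 and 300 µM. Those fits will feed the model, and the inherited traces will serve as a second condition.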